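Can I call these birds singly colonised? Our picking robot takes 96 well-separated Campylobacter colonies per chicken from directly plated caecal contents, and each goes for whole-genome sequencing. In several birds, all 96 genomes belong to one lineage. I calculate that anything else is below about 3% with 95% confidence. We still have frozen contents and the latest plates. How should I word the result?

That 3% claim could hide a lineage more abundant than the one you sequenced. Your bound, 1 − 0.05^(1/n), covers only colonies the robot can pick. Abundant types can grow on the same plate yet escape picking, and unanimous picks can belong to a type with only about a fifth of the direct reads. Neither extra picks nor whole genomes repair this selection.

Harvest all growth from each plate, including confluent patches. Extract DNA from this sweep and from bead-beaten frozen contents, and dilute it tenfold. Amplify the porA short variable region in triplicate with a high-fidelity polymerase, include blanks, and sequence deeply. Infer exact variants, discard artefacts and subsample to equal depth once rarefaction curves plateau.

Take abundance from the direct reads and culturability from the sweep, remembering that PCR can skew proportions and that lineages can share a porA type. Meanwhile, write: "One lineage was detected among 96 colonies; others, even abundant ones, cannot be excluded."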